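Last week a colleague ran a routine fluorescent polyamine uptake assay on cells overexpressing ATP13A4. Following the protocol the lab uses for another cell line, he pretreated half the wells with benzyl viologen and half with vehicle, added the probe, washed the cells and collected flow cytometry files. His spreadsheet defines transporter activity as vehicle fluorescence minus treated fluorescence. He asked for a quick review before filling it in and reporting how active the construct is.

The spreadsheet assumes that the drug blocks ATP13A4-driven uptake in these cells, and it may not. Benzyl viologen can work against one line's own polyamine uptake while an overexpressing line takes up just as much probe as before. His difference could therefore be near zero for a perfectly functional construct.

He should repeat the run with the competing substrate MGBG, or methylglyoxal bis(guanylhydrazone). Cells should receive 10 µM for 30 minutes, followed by two hours with 1 µM BODIPY-polyamine. A viability stain is needed because overexpressers tolerate MGBG less well.

He also needs parental cells and the catalytically dead D486N mutant, each with and without drug. After background subtraction, activity should be redefined as wild type minus mutant in vehicle. Dividing the same difference under MGBG by that value gives the fraction remaining, and one minus this is the fraction blocked. MGBG alone cannot define activity, since it is not ATP13A4-specific and may block incompletely.

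Only one overexpression background supports this recommendation, so he should carry both drugs through the repeat.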